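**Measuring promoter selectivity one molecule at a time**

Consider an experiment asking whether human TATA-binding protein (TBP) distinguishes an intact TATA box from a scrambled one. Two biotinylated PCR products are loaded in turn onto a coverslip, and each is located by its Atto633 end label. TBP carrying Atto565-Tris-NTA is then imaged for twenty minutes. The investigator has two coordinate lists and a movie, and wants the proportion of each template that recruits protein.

Colocalization cannot tell you which part of a template attracted a signal. Atto633 has been reported to interact with Atto565-Tris-NTA, and such contacts make binding look more frequent and less selective. They occur at DNA positions, beyond the reach of off-target subtraction. Bleaching merely converts the dye into an attached, dark product.

Make the dye detachable instead. Place an NdeI site roughly six bases from the labeled primer's 5′ end. Verify that each template is cut once and keeps its entire footprint and flanks. Map the DNA and fiducial beads with little bleaching, then digest with the lasers off and the stage still. Choose the digestion time by following spot loss to a plateau against a no-enzyme control. Wash, correct drift, and omit any remaining spots before injecting TBP. In a spare chamber, stain to confirm that the DNA stays tethered.

Evidence covers one dye pair on polystyrene-coated surfaces, and stickiness after bleaching is unproven. Expose cut and uncut scrambled templates to labeled TBP and free label, and drop the digestion if they agree. Poor selectivity that survives dye removal can be real, particularly for TBP.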